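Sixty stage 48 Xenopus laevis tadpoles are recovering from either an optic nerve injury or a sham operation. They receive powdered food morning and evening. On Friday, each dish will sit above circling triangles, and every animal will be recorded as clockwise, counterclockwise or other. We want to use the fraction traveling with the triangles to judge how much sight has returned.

Reading that fraction directly as sight would count resting tadpoles as blind. An animal must swim before it can show a direction, so:

Fraction following = fraction scorable × fraction of scorable animals following.

Halving the first factor halves the score with vision unchanged, and discarding resting animals costs sample size. Satiety often keeps tadpoles still, so raise that factor by fasting. Transfer both groups to clean medium on Thursday, 24 hours before testing, and feed only afterward. This duration comes from experience, so check activity and health in spare animals first.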